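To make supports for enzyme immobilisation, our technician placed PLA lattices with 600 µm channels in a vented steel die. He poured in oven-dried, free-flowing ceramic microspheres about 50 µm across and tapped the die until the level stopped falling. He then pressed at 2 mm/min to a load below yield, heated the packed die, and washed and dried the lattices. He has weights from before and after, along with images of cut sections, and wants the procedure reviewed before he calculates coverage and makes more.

Weight gains of this kind arise when particles touch softened polymer, become embedded and survive washing. They therefore depend on particles reaching the struts before heating. When the particles are delivered as a concentrated aqueous slurry in a draining die, a slow stroke can leave little coating, probably because the slurry loses water and stiffens before entering. That situation calls for a fast stroke of about 100–200 mm/min.

Here the spheres went in dry and were tapped into place. There was no water to lose, and the press merely firmed up the bed. His 2 mm/min is reasonable and makes it easy to stop at the chosen load. He should continue as follows.

1. Record each lattice's dry mass and channel width, and confirm the yield load on a spare from each new print batch.
2. Fill and tap to a steady level, keeping the lattice covered, and press at the existing speed to the chosen load.
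3. Leave the surrounding powder in place to support the struts. Heat slightly above the polymer's measured melting peak, using a fixed time that leaves the channels open.
4. Let the die cool, sonicate the lattice in water for 30 minutes, and dry it until its weight is steady.
5. Calculate the ceramic fraction by dividing the increase in mass by the finished mass. Halve the reduction in channel width to estimate thickness, remembering that polymer movement during heating can also narrow the channels.
6. Threshold the section images and divide ceramic-covered area by the strut area examined. Sample both the centre and the edge, and report the variation between lattices.

His existing data can go straight into the last two steps. Should the images reveal bare patches, the usual checks on powder flow, tapping and oven temperature apply. The review finds no reason to change the press setting.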